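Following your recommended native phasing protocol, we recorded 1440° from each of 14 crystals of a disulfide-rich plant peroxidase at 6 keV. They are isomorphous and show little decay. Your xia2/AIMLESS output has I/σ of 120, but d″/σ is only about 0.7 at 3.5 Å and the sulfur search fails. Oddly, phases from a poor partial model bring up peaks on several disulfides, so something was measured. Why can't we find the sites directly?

I suspect the AIMLESS merge. Sulfur differences are only about 1%, so residual scaling errors can bury them at any multiplicity. Pure noise gives d″/σ near 0.8, so 0.7 suggests inflated sigmas or suppressed differences. Model phases can reveal signal far too weak for a direct search.

1. Give all 14 consistently indexed, unmerged sets to phenix.scale_and_merge with Friedel mates separate, even those with no CCanom individually. It scales locally and weights sets to preserve anomalous differences.
2. The gain isn't guaranteed, so also rerun AIMLESS with anomalous explicitly on, checking for a large SdAdd, and try stronger absorption correction, which matters at 6 keV (absorption_level=high in dials.scale). Judge each merge by CCanom and disulfide peak heights.
3. If CCanom improves, run 10,000 SHELXD trials, cutting first where d″/σ falls to about 1.3, then from 3 to 4.5 Å, treating disulfides as single sites and allowing for calcium.

Meanwhile, give your partial model to Phaser MR-SAD, which bypasses the search. Otherwise, collect just above the heme iron edge, near 7.2 keV.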